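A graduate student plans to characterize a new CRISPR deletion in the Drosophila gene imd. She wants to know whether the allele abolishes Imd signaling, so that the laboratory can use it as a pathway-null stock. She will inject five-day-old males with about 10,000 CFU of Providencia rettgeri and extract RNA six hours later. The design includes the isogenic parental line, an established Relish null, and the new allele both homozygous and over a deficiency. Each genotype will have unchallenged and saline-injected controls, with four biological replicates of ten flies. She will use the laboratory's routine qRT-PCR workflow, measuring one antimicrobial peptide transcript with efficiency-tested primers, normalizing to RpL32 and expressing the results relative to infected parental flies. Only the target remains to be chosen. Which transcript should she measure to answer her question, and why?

To show that an allele abolishes signaling, we need a transcript that rises steeply when the pathway works and stays near baseline when it does not. Providencia rettgeri is Gram-negative, and its DAP-type peptidoglycan stimulates Imd strongly, so the challenge is appropriate. The candidates differ mainly in what else can switch them on.

Drosomycin is driven largely by Toll, so it could rise even in a true imd null. Metchnikowin and Defensin take input from both pathways, and the attacins and cecropins can also receive some Toll input. Residual expression of these would be hard to interpret. Diptericin A depends very tightly on Imd and Relish, and it is typically induced a hundredfold or more, leaving ample room to distinguish weak signaling from none.

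Now consider whether 10,000 CFU could mislead her. At a high dose, the parental response may be near its ceiling, and a partly functional allele could look closer to normal than it really is. That would matter if she were ranking weak alleles. She is testing for a null, however, and a strong stimulus gives any remaining activity its best chance to appear.

Would waiting longer reveal more? Probably not. By six hours, Diptericin should be strongly induced. Later, bacterial loads will diverge further and the immunodeficient flies will begin to die, so she would increasingly be comparing sick survivors with healthier controls.

You may also know that natural variation in Diptericin affects resistance to this bacterium. That concerns how well the peptide works, whereas she is measuring its transcript against an isogenic parent. The remaining ambiguities are covered by her design. Saline injection reveals the response to wounding, the Relish null defines the floor, and the deficiency tests whether the phenotype maps to the imd region rather than to a recessive mutation elsewhere.

If the allele is null, we expect both homozygous and deficiency flies to resemble the Relish null, with essentially no induction by bacteria. Reproducible induction above that floor, especially if it is greater with two copies of the allele than with one, would suggest residual function. We can be confident that the usual choice is the right one here. She should measure Diptericin A and run the experiment as designed.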